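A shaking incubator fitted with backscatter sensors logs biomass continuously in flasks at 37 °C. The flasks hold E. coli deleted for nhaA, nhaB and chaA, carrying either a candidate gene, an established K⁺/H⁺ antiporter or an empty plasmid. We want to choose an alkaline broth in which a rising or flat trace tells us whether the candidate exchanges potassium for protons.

Let H be the highest pH the host tolerates, and R the highest it tolerates with an antiporter. Whatever the sensor, traces split into flat and rising only when H < pH ≤ R. Adding 87 mM KCl lifts H past 8.0, breaking the first inequality. Choosing 8.5 restores it but can overshoot R. We therefore lower H instead: omit KCl from tryptone–yeast extract broth, buffer at pH 8.0 with 100 mM HEPES–Tris, and score at 24 hours to allow for lag. These boundaries are sparsely documented, so verify that your control flasks separate.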